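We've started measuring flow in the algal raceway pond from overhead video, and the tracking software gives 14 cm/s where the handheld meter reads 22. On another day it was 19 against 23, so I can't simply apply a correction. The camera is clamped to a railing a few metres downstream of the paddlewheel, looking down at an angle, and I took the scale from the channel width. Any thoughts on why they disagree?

Most likely the software is partly tracking things that don't move with the water. Just below a paddlewheel, ripples, reflections and shadows can dominate the picture. Stationary patterns drag the average down by an amount that changes with the light, which would explain your varying gap.

- To fix that, scatter floating markers such as cork pieces and track only those. Shade the patch or add a polariser, and subtract the time-averaged image before tracking.
- The angled view probably adds an error too, because a scale taken across the channel doesn't hold along it. Rectify the image using four measured points at water level, or point the camera straight down. This alone would give a roughly constant ratio, unless the camera or water level moved.
- The two speeds may really differ. Video sees the surface, which wind pushes around, while the meter reads deeper, and flow near the wheel is very uneven. Move well down the straight and compare at the same spot.

For a quick test, time ten pieces of orange peel over two metres on a calm day while filming, then track a few by hand in the video. If hand tracking disagrees with the stopwatch, check the scale and frame rate. If those agree but the software reads low, it's following the wrong features. If all three agree, suspect the meter's depth or calibration.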